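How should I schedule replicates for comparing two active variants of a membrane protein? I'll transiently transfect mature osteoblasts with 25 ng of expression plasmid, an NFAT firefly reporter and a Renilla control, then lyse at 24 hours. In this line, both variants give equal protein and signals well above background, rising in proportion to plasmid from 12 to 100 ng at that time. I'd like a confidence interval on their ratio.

Uneven transfection is the usual worry, but your Renilla control accounts for that. More relevant to the schedule is that you are seeking a difference under sustained artificial production, which can make distinct treatments equivalent. In brain organoids, prolonged synthesis of the messenger cAMP changes cell fate whether it occurs in cilia or cytosol, possibly by swamping the compartments.

For reporter assays, the danger is a weaker variant catching up by 24 hours, which can conceal a threefold gap in pre-osteoblasts and calls for a 9-hour reading or less plasmid. The likely explanation requires a response near its limit, however. Both of yours keep rising proportionally to four times your chosen dose, so you are comfortably below it.

Keep the next-day harvest. Start with four independent transfections on separate days, each with triplicate wells of both variants and a neutral plasmid. Average the normalised triplicates, calculate one ratio of inductions per day, and build the interval from the logarithms of those ratios. Report the result as measured at 25 ng and 24 hours.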